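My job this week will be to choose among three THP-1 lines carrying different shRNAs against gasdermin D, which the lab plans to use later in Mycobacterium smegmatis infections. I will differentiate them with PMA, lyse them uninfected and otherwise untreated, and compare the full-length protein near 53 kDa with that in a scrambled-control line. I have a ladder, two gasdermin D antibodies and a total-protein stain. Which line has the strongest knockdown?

Gasdermin D blots in this project make me think about band identity. Once THP-1 cells are infected with mycobacteria, including M. smegmatis, they show two bands at 30–32 kDa. Both are seen by two different antibodies, yet only the upper corresponds to the pore-forming fragment, and assigning it takes an LPS plus nigericin lane on the same gel.

This week, though, I am measuring the intact protein in resting cells. It runs near 53 kDa, far from that doublet, and my answer does not depend on naming any cleavage product. Whatever produces the lower band during infection has no bearing on which shRNA works best. The expected size, agreement between the antibodies and loss of signal relative to the scrambled control are enough, and a nigericin-treated sample would add nothing.

I will load equal amounts of protein, image within the linear range, and divide each 53 kDa signal by its lane's total-protein stain. Then I will express each line as a percentage of the control and pick the one with the least remaining protein.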